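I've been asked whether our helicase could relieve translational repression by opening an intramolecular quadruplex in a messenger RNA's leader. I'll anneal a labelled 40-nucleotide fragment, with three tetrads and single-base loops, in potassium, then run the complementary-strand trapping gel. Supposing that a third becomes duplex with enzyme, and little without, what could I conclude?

I'd be assigning an aggregate signal to a single contributor. Anything else feeding it would make that contributor look bigger, especially if its real share were small. Peptide genes can be misranked this way, when sequencing reads from a long noncoding tail swell the count for the whole transcript. Nobody knows why those reads accumulate, so only the arithmetic carries over.

My aggregate is the duplex, and fragments that pair up into intermolecular quadruplexes could feed it too. If the enzyme releases them, the enzyme-free lane won't reveal the mistake. I could build a translation model on unfolding that never occurs.

From duplex alone, then, I couldn't say that the leader's fold opens. Every trapped strand might have come from the intermolecular form. I'll assign the bands with markers and a lithium annealing, and follow each as a share of the whole lane. For the intramolecular share, m, I'll calculate 1 − m(t)/m(0), and claim unfolding only if it exceeds the trap-only value across replicates.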